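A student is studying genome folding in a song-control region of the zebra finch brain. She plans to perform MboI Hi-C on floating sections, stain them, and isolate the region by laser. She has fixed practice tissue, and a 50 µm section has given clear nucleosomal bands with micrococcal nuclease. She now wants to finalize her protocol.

**1. Do the bands justify using 50 µm sections?**

No. They show only that the tissue is not overfixed. Micrococcal nuclease works at thicknesses where MboI digests poorly. She should start at 8–10 µm, roughly the width of a nucleus, and collect about two nuclear profiles for every cell's worth of DNA needed.

**2. Should she protect such thin sections by permeabilizing gently?**

No, because that trades away enzyme access. Fixation should provide the durability. Liver fixed for 4 h at 17°C in 1% paraformaldehyde stays intact at this thickness through an hour of 1.2% SDS at 65°C, so those are sensible starting conditions.

**3. How can she tell whether this suits finch brain?**

She must test it, since the protocol works in brain cortex but the cutoff itself rests on mouse liver. She should process several thicknesses with MboI and run undigested, digested and ligated DNA side by side. At a workable thickness, digestion produces a smear of shorter fragments, and ligation brings back a distinct band near the top.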